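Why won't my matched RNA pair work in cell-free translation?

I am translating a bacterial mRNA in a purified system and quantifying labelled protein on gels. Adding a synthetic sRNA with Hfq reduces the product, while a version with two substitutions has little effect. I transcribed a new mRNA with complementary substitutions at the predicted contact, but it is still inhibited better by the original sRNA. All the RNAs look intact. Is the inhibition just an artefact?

You can't tell yet. The bases you substituted may contact two places on the transcript. Your new mRNA would then offer one good site to each sRNA, so the mutant could fail while the original retains activity. This applies in a tube just as in cells.

Take 10–15 sRNA nucleotides spanning the substitutions and look for complements throughout the leader and early coding sequence. Mask your current site, permit wobble pairs and keep unimpressive matches. If a candidate emerges, draw its duplex and make templates compensated there alone and at both sites. Preserve the start codon, Shine-Dalgarno core and folding.

Translate all four mRNAs with no sRNA, original sRNA and mutant sRNA. For each template, divide product without sRNA by product with it. If only the doubly changed template switches preference, both contacts matter. Confirm that preference by gel shift.

Few data exist on how often both repairs are needed. If you find no candidate or the double fails, look into misfolding, an incorrect prediction or inhibition unrelated to pairing.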